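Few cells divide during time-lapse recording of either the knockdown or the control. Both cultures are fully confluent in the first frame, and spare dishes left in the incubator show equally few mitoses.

The cells are most likely contact inhibited. Both cultures start confluent, and the incubator dishes are just as quiet, which argues against imaging damage or the knockdown.

- Reseed so that recording starts at 30 to 50% confluence, trying two or three densities to allow for growth during the knockdown.
- If transfection needs a dense culture, replate afterwards, about 24 hours before imaging.
- Feed with fresh complete medium a few hours beforehand, since spent medium also slows division.

Cells released from confluence often take about a day to divide again, so record for 24 to 48 hours. If sparse controls still rarely divide, test for mycoplasma and thaw a fresh vial. The current movies can't tell you whether the knockdown affects division.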